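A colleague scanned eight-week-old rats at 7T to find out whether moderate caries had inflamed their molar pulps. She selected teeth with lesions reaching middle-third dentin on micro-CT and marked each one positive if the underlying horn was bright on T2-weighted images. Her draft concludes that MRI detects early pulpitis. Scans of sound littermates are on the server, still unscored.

The conclusion does not follow, because sound horns in young rats are routinely bright too. She should score the littermates blind and expect nearly all to meet her criterion. Using them to define normal extent, she should then reread adjacent slices for wider coronal brightness, which suggests advancing inflammation. Switching to peak intensity will not help, since it does not detectably climb. The severest inflammation, at exposures, actually appears dark. Teeth with only a bright horn should be reported as indistinguishable from normal, with histology deciding whether early pulpitis is present.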